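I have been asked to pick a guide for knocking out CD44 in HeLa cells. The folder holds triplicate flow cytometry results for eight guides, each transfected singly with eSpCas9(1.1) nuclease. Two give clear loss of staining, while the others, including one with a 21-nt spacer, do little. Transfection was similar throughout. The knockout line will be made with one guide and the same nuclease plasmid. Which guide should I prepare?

Could these scores mislead me? They would if I were choosing pairs for the matching D10A nickase. A guide that cuts poorly with a high-specificity nuclease, even one with a lengthened or shortened spacer, can work well in such a pair. I would then screen pairs directly and exclude nothing on nuclease score or length alone.

But our line will be made with the very nuclease we tested, so the ranking measures what I need. I will take the better of the two leaders, let predicted off-targets settle a tie, and sequence the resulting clones.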